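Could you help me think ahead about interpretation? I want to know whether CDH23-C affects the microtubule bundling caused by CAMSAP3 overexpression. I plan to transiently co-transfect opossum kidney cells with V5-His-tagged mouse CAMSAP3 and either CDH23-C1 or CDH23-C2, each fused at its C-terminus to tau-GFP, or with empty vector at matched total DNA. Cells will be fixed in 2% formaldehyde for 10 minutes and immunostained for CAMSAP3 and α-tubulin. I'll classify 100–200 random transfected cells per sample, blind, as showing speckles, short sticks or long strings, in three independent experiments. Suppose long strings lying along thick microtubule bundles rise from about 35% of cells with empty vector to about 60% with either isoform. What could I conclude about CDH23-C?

Start with what differs between your samples. The test cells receive CDH23-C, GFP and tau, while the empty-vector cells receive none of them. GFP alone would worry me little, but tau is a microtubule-binding protein that stabilises and bundles microtubules when overexpressed, including in non-neuronal cells. It generally keeps that activity as a GFP fusion.

That is the very phenotype you are scoring, and tau pushes in the direction of your result. More stable, bundled microtubules could turn CAMSAP3 speckles and sticks into long strings without any contribution from CDH23-C. Transient expression can readily reach the levels needed, so a shift from 35% to 60% is plausible from the tag alone. Tau could also pull CDH23-C onto microtubules it would not otherwise occupy. Agreement between C1 and C2 is no reassurance, since both carry the same tag, and blinding and replication cannot separate the two causes.

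I would remake both isoforms untagged, or with a small epitope or plain monomeric GFP, and compare them with the matching control in cells with similar CAMSAP3 staining. If you keep the present constructs, you need CAMSAP3 plus tau-GFP alone at comparable fluorescence, although any extra effect would still be that of tau-tethered CDH23-C.

As designed, you could conclude that the fusion proteins increase strings and bundling, but you could not attribute the increase to CDH23-C.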